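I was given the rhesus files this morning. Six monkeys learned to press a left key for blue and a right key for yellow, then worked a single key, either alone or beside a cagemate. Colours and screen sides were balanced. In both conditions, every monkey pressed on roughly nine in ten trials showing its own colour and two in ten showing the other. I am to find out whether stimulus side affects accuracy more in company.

Normally I would compare compatible-minus-incompatible accuracy across conditions, which misleads if monkeys carry over a habit of pressing on every trial. They then score 50% on both trial types, forcing a zero, and need go/no-go training.

Mine press far more for their own colour, so they already withhold. Their accuracy is about (0.9 + 1 − 0.2)/2 = 0.85, and a solo effect has room to show. I will fit the usual binomial mixed model with compatibility, condition and their interaction, grouped by monkey. Published results are mixed, so I will check the solo estimate without presuming its size.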